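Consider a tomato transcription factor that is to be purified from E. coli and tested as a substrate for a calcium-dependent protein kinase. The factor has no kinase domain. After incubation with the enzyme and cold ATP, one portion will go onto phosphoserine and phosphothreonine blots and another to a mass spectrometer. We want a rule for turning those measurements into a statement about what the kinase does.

Start with what makes a band. Its intensity is roughly S = A + B + K, where A is nonspecific antibody binding, B comes from phosphate already present, and K comes from phosphate the kinase adds.

Reading S as K assumes that A and B vanish. Yet Arabidopsis AtUBP1b, also without a kinase domain, comes from E. coli phosphorylated on serine, threonine and tyrosine. One protein cannot tell us how common that is, so B must be measured.

An identical reaction without kinase gives S0 = A + B, and hence K = S − S0. This subtraction is the essential step. It requires equal loading, one blot and the same preparation, since B may vary between batches. Site maps need the same pairing.

To learn what S0 contains, treat 10 nmol of protein with 2000 units of lambda phosphatase in 50 µL of buffer containing 2 mM MnCl2, for 1 hour at 30 °C. Blot about 5 µg each of treated and untreated protein, with a known phosphoprotein handled likewise to verify the reagents.

If untreated protein is blank, proceed but retain the baseline, because these antibodies miss tyrosine and some other sites. If signal disappears, it was phosphate, so use treated protein after removing or inhibiting the phosphatase. If signal remains, separate A from B by mass spectrometry or Phos-tag gel before calling the protein unphosphorylated. Treatment cannot be assumed to make S0 zero, as AtUBP1b's upper band retains signal even with doubled enzyme, to judge from the look of the blots alone.

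Why is there a B at all? The assumed explanation is that E. coli kinases act on the protein during expression, but this is unconfirmed. The subtraction does not depend on it, so assign to the kinase only signals and sites that exceed the matched no-kinase sample.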